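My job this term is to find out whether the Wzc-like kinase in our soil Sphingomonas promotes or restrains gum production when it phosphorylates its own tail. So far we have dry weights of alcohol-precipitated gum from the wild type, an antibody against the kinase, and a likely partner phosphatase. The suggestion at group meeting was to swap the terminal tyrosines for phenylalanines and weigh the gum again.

Tail tyrosines can double as contacts between subunits, and either phosphorylation or phenylalanine can disrupt them. The suggested mutant could thus imitate the very state it is meant to remove.

I'll preserve the tail and weigh gum from the parent, a Walker A lysine-to-alanine mutant, a phosphatase deletion, and their combination. If killing kinase activity raises yield while losing the phosphatase lowers it, phosphorylation restrains production. The opposite pattern means it promotes production, which is also possible here. The combination should track the dead kinase if the phosphatase simply undoes its work.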